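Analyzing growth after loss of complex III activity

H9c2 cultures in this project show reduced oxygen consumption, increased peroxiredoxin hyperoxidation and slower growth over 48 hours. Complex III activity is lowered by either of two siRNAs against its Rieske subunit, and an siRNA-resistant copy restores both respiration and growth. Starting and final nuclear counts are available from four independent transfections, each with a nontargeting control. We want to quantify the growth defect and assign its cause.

Lot comparisons matter when arrest is produced with high-dose antimycin A, a fermentation mixture whose effects can vary between lots. These cultures were inhibited genetically, so the ordinary analysis applies.

1. Calculate log2(final count/initial count) for each condition to allow for seeding differences.
2. Subtract the matched nontargeting control to remove day-to-day variation.
3. Report the mean difference and confidence interval across transfections, which are the independent units.
4. Attribute the slowing to loss of complex III function, because both siRNAs agree and restoring the subunit reverses it.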